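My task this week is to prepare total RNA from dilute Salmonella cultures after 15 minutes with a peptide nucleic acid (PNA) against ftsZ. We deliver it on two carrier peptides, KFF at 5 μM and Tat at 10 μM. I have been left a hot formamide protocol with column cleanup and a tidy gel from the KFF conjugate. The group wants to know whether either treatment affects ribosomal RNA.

The KFF gel cannot vouch for Tat-PNA. With that conjugate, formamide extraction can strongly shift the apparent sizes of 23S and 16S, and columns do not cure it. I could mistake this for ribosome damage, and a free Tat control would give me no warning.

I therefore need untreated, targeting, scrambled and free peptide cultures for each carrier. After 10 minutes in RNAprotect Bacteria, I will pellet them at 21,000 × g for 20 minutes at 4°C. The crucial change is gentle lysis, using 0.5 mg/mL lysozyme in TE (pH 8.0) for five minutes at room temperature. Then I will add 3.5 volumes of RLT, followed by 1.5 times that mixture's volume of absolute ethanol, and purify on miRNeasy columns.

With 80 ng per lane on a 6% polyacrylamide, 7 M urea gel, treated and untreated bands should line up. The evidence covers just one strain, so I will also extract part of each conjugate culture with formamide, keeping the columns constant. A shift shared by the scrambled control and absent with lysozyme points to the preparation.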